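A fungal geneticist would naturally assume that a strain with a repressible gene is normal until repressor goes in. Apparently it can already be partly defective, even with normal growth and transcript levels. Comparing it with and without repressor then captures only a slice of the gene's contribution.

My other reading concerns PIR3.5, the nominally inactive twin of the kinase inhibitor IPA-3. In some leukaemia cultures it outkills the inhibitor, for reasons nobody has established, and so is useless as background. Each reference has already travelled some way towards the outcome, or past it.

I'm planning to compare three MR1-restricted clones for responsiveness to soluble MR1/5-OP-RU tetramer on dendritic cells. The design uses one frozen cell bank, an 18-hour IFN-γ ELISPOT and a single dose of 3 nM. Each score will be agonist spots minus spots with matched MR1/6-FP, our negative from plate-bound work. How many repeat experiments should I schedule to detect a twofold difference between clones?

Any power calculation assumes that my score means what I think, and its zero is a treated sample never compared with an untouched one. If that sample responds, the effect shrinks in every repeat alike. The 6-FP wells stand where the unrepressed strain and PIR3.5 stood, and I lack the equivalent of wild type or vehicle. A clone responding to both tetramers would look feeble, and more repeats would only make me surer of it.

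MR1/6-FP really can turn stimulatory at high doses with dendritic cells while remaining silent on a plate. Why is unknown, and evidence from one clone can't tell me about my three. The first slot therefore goes to titrating both tetramers, from about 0.01 pM to 3 nM, for each clone with dendritic cells, using tetramer-free co-cultures as background. I'll pick a clearly active, unsaturated dose at which 6-FP is quiet for all three, then calculate repeats from the between-run variation at that dose.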